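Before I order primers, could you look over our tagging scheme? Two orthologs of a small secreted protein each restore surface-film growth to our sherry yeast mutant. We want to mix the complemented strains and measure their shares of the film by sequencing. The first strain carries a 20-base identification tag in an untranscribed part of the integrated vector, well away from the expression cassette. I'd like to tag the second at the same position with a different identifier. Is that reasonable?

Yes, use the same position. The trouble with transferring tags between small secreted fungal orthologs arises when the tag becomes part of the protein, where it can spare one and inactivate the other. Your identifier lies in untranscribed DNA outside the cassette, so both strains make exactly the same proteins as they would without it. Their folding, charge and processing are untouched. Order the primers, insert the second identifier, and run the mixed-film experiment, comparing each strain's share of reads with its share in the starting mixture.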